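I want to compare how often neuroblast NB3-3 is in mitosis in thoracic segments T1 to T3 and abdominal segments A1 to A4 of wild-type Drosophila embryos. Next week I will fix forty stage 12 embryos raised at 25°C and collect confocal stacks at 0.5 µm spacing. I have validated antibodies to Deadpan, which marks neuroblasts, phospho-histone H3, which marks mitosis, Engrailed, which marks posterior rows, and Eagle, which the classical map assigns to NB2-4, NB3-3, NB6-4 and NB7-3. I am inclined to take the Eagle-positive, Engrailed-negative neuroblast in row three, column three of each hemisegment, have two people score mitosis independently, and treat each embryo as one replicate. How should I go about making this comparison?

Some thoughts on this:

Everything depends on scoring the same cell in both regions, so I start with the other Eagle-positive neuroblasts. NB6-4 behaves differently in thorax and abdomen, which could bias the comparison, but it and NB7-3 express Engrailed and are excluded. If NB6-4 differs between regions, can I assume that the remaining cells match? The classical list leaves only NB2-4 and NB3-3, and offers no hint of a problem. Counting Eagle-positive, Engrailed-negative neuroblasts in each region of a few embryos would test it cheaply.

No argument from the design predicts that count, so here I must rely on what has been found experimentally. The abdomen has two, but the thorax has three. The additional cell, tentatively named NB3-4, occupies row three, column three, and NB3-3 sits one place more laterally. Your antibodies cannot separate those neighbors. Msh can, because it marks NB3-4 and NB2-4 but is absent from NB3-3. Support for this arrangement is still limited, particularly for how often every cell is detectable.

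Include Msh in the stain and define NB3-3 as the Eagle-positive, Engrailed-negative neuroblast lacking it, then compare thoracic and abdominal mitotic fractions as pairs across embryos. Make that small count before fixing all forty. I am reasonably sure that this change is needed to score the same cell in both regions.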